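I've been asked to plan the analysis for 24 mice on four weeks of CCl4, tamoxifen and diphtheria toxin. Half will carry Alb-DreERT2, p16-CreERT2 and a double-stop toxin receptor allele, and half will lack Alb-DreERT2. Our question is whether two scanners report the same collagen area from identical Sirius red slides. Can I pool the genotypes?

One group has a whole lineage relying on a single off switch. Such switches seldom close completely, and a trickle in enough cells adds up. Here Alb-DreERT2 removes one stop throughout the hepatocytes, and weeks of toxin can then add fibrosis, probably through leak past the other. If I were measuring the benefit of ablation, I would underestimate it, and would want Alb-DreERT2 plus receptor controls given both tamoxifen and toxin.

But that error needs a comparison between animals, and mine is within each slide. Whatever produced the collagen, both scanners see the same fibres.

So I'll keep the groups and pool them. I'll scan matching regions, take one paired difference per mouse, plot it against the pair's mean, and report the bias and limits of agreement.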